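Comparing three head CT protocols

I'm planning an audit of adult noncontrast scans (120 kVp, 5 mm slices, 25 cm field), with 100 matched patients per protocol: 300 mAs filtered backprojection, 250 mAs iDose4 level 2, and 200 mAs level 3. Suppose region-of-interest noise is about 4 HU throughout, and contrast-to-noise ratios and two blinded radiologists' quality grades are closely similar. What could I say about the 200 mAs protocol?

At fixed voltage and geometry, dose scales with mAs, so 200 mAs delivers one third less than 300 mAs. With unchanged reconstruction, quantum noise would rise by about 22%, from 4 to roughly 4.9 HU. Returning it to 4 HU requires a reduction of about 18%, which is in line with what iDose4 level 3 is designed to provide.

The main question is whether that reduction could have been bought by blurring, since region-of-interest noise and contrast-to-noise ratio do not measure sharpness. Strong iterative reconstruction can alter texture and soften faint edges. Here, however, the setting is moderate, the required noise reduction is small, and slice thickness and field of view are unchanged. Smoothing sufficient to degrade ordinary anatomical detail should also tend to lower the blinded radiologists' grades, and those are closely similar. A slight texture change is possible, but is unlikely to overturn the comparison.

A narrower limit is that quality grades mostly reflect the appearance of normal anatomy. They do not directly test detection of a subtle early infarct or tiny haemorrhage, although nothing in these results suggests that detection is worse.

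The audit would support saying that 200 mAs with iDose4 level 3 maintains measured noise, contrast-to-noise ratio and perceived image quality for routine adult noncontrast head CT, at about 33% less dose than the 300 mAs protocol and 20% less than the 250 mAs protocol. Recorded CTDIvol and dose-length product should document the saving. That is reasonable support for routine adoption, with the claim framed as comparable image quality.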